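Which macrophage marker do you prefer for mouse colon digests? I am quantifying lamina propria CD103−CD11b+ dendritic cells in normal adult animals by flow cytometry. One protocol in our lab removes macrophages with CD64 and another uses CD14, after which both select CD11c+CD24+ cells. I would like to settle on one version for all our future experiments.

In mouse colon, the CD64−CD24+CD103−CD11b+ gate is about 30% CD14+, and those cells include both dendritic cells and macrophages devoid of CD64, F4/80, CD88 and CX3CR1. Your first protocol consequently counts macrophages, and your second deletes dendritic cells. Retain the CD64 exclusion, then examine CD14 versus CD26 inside the final gate. Add the CD14−CD26+ and CD14+CD26+ counts for each mouse, leaving out the CD14+CD26− macrophages. Support so far is from one group at steady state, but you can check that the excluded cells ingest zymosan far more readily.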